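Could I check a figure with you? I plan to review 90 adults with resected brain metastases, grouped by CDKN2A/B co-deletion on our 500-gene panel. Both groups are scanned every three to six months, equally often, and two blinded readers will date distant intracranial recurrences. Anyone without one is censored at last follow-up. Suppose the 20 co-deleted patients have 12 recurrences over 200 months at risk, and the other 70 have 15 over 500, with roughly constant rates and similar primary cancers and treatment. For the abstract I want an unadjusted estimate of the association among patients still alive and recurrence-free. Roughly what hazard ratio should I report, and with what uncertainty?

Let's put the rates on the board: 12 recurrences over 200 months is 0.06 per month, and 15 over 500 is 0.03. With roughly constant rates, their ratio estimates the hazard ratio.

What else differs between the groups? Co-deleted patients contribute 10 months each against about 7, so we might suspect they simply have longer to record a recurrence. That would distort the raw proportions, 60% versus 21%, but we have divided by time at risk, so it cancels. It could fail to cancel if risk changed sharply with time or one group were scanned more often, and neither applies.

We also censor patients who die first. That is appropriate for the rate among those still alive and recurrence-free, although it doesn't give cumulative incidence. Undetected recurrences before death would have to fall very unevenly to create a doubling, and nothing here suggests that.

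For uncertainty, we take the standard error of the log ratio as the square root of (1/12 + 1/15), or 0.39. We therefore report an unadjusted cause-specific hazard ratio of about 2.0, with a 95% confidence interval of roughly 0.9 to 4.3. That is an estimated doubling, still compatible with no association.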